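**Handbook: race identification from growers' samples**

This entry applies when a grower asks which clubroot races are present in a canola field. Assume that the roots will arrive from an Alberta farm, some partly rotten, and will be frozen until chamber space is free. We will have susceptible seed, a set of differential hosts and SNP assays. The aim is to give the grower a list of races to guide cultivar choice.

Regrow the sample, then raise each test isolate from one washed host cell.

1. Propagate the frozen material on susceptible canola in the chamber for about five weeks. The method's near purity applies to fresh galls.
2. Save parental DNA and find markers showing both alleles, because these will reveal mixtures later.
3. Digest chopped gall with cellulase and pectolyase, pick intact spore-filled cells, and rinse each until no free spores remain. Stray spores can introduce other genotypes.
4. Vortex each cell with small beads in water and inoculate one pot of susceptible seedlings. About nine in ten establish, probably owing to the large dose, whereas single spores can mostly fail.
5. On the first run, add about ten pots each of single spores and dose-matched bulk spores. Comparing infection and purity shows which approach to keep.
6. Genotype the galls after five weeks. Most cell-derived isolates are nearly pure, but the occasional mixture needs re-isolation.
7. Put several verified isolates per gall on the differentials, since one gall can hold different races, and report every race found.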